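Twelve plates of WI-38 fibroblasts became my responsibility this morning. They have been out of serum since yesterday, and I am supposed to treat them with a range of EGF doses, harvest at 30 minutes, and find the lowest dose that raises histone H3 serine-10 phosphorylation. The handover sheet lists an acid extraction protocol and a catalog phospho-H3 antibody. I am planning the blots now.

That antibody could make every dose look inactive. Many like it are blocked by dimethylated lysine 9, and tails bearing that modification are where the EGF increase shows up in starved fibroblasts. I'll build my curve with an H3K9me2S10ph antibody and run conventional H3S10ph alongside. First comes a dot blot of unmodified, singly modified and doubly modified peptides, where my main probe should pick out only K9me2S10ph. I'll normalize to total H3 and plot each mark against vehicle separately. Other groups report mixed outcomes, so I'll inspect both curves before choosing a dose.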